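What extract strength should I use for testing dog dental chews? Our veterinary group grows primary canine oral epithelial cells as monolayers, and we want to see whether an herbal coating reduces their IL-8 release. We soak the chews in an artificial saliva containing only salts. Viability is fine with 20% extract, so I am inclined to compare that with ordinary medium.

Choose the strength from the IL-8 response to saliva alone. Salt-only recipes can raise oral monolayer IL-8 by an order of magnitude despite normal viability, which could bury your coating's benefit. Whether canine cells behave this way needs checking.

Compare 1, 2.5, 5, 10 and 20% blanks with medium, having set an acceptable deviation from your controls' spread. Use the highest passing percentage throughout, dividing coated and uncoated chew results by that blank. Should all fail, soak chews in medium or try 3D tissue, rechecking blanks for each recipe and model.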